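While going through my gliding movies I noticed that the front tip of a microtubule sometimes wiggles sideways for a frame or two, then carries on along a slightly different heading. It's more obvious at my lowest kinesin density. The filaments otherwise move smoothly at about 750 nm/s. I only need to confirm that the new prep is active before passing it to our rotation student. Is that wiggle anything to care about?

No, that wiggle is normal. The leading tip overhangs the last motor holding it and swings thermally until the next one catches it, sometimes on a slightly new heading. At lower density the motors are farther apart, so the free tip is longer and swings more.

Smooth gliding at about 750 nm/s is what you want from a healthy kinesin-1 prep, so go ahead and hand it over. It would help to give the student:

- The dilution that gave steady gliding, preferably one of your higher densities, where tracks are straighter and easier to follow.
- A reference movie with the speed, temperature and ATP concentration, so they know what good looks like.
- Small single-use aliquots, since repeated thawing creates dead motors that pin filaments.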